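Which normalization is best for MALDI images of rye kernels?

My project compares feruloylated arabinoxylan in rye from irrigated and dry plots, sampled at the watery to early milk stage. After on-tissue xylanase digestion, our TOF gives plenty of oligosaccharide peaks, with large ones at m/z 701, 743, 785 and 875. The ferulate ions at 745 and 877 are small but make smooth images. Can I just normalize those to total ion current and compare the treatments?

Normalizing and comparing is the standard route, but no scaling will help if those ions are mostly something else. Your 701, 743 and 785 peaks fit five pentoses with zero, one and two acetyls, and 875 fits six pentoses with one. Both 743 and 875 have M+2 isotopes about a tenth their height, which a normal TOF cannot distinguish from your ferulate ions. A drought effect on acetylation could thus pass for a ferulate effect.

Cut fresh sections and include acetylxylan esterase with the xylanase for both plots. Try a CE6 enzyme, after confirming with a feruloylated standard that ferulate is safe. Don't saponify, or you will lose both groups. Keep increasing the dose until that 42 Da series collapses into 701 and the 875 peak goes too. Then map whatever persists at 745 and 877, and compare treatments by its ratio to nonferuloylated signal.

This fix comes from young wheat, so verify it in rye by running the next section without esterase. The pair will show how far your original images were misleading.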